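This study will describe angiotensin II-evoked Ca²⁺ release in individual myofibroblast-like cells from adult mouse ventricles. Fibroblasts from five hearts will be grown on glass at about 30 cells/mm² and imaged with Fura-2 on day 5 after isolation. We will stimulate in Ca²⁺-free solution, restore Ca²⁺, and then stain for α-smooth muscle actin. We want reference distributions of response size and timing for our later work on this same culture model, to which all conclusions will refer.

Adult mouse cardiac fibroblasts kept at low density on glass are myofibroblast-like at five days, with smaller angiotensin II-evoked release than dense cultures and no measurable entry. That is a problem when an experiment needs an entry signal, or when such cells are meant to represent cardiac fibroblasts generally. Our subject is the sparse, myofibroblast-like culture itself, so the planned seeding suits the question and will be used unchanged.

Each cell will be outlined individually, and its fluorescence ratio computed after background subtraction. We will extract the resting ratio, the peak increase after 100 nM angiotensin II, the time to peak and the time to half recovery. Any change on restoring 2 mM Ca²⁺ will be tabulated as recorded. Modest release peaks and flat readdition traces are expected in these cells and will not be grounds for exclusion.

We will give medians and interquartile ranges for each heart, then summarize across hearts alongside the staining. These distributions will serve as our reference values for sparsely grown, myofibroblast-like cells on day 5.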